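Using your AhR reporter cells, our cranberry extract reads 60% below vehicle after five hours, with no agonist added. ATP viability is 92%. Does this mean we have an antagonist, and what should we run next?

Possibly, since culture medium itself can activate AhR, giving an antagonist something to block. But cranberry polyphenols can also inhibit luciferase, and the pigments absorb its light. Your ATP result makes toxicity unlikely.

First, add extract at the assay concentration to lysate from agonist-induced cells just before reading. An immediate drop against vehicle means interference, so wash before lysis or dilute further. A constitutive luciferase control will also catch general suppression of expression. Check that the extract isn't acidifying the medium.

If those are clean, titrate extract alone and against an agonist such as FICZ at its EC80 for four hours, with 10 µM CH-223191 as the antagonist control. Dose in PBS (check attachment) to remove the medium's variable background, and repeat in pure adult human serum, where activity can differ. Then run full agonist curves with and without extract, where a parallel rightward shift suggests competition. Confirm by showing reduced CYP1A1 mRNA induction, which is also your best readout if interference persists.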